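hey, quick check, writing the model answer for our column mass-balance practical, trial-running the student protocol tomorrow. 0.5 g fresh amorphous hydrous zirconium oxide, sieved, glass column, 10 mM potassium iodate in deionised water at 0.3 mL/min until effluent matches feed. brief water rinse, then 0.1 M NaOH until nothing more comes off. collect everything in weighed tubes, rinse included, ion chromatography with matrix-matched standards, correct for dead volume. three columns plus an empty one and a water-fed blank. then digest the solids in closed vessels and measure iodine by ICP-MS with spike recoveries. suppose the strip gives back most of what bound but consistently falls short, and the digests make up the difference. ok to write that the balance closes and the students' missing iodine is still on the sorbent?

Let's follow the iodine through the column. We know what enters, we collect what leaves during loading, rinsing and stripping, and we then measure what remains in the solid. That last term matters most, because we are measuring it independently rather than assigning it by subtraction.

Could the shortfall be a bookkeeping error? The rinse will remove pore liquid and perhaps some weakly held iodate, but we collect it. The dead-volume correction handles feed that never bound, and the empty column checks for losses to glass and tubing. Hydroxide could distort the chromatography, but matrix-matched standards cover that. Besides, none of these errors would put a matching amount of iodine into the digests.

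Could iodate turn into something we miss? Zirconium(IV) is not a reductant, and neither deionised water nor sodium hydroxide offers an obvious route to iodide or volatile iodine. Digestion is the more vulnerable step, since iodine can escape from acid or give a species-dependent ICP-MS response. However, the vessels are closed, spike recoveries test for such bias, and the water-fed blank reveals background iodine. An analytical error would also have to mimic the deficit in all three columns, which seems unlikely.

Is it chemically reasonable for iodine to survive the strip? Hydroxide displaces iodate from accessible surface sites, but fresh amorphous zirconium oxide is porous and can restructure as it ages, so some could become trapped or exchange very slowly. A strip that has stopped yielding iodate therefore need not leave a clean solid. The digest cannot identify the species or retention mechanism, but your sentence claims neither.

I would go ahead as planned. If tomorrow's results come out as you describe, we can write that the balance closes within measurement uncertainty and that the iodine missing from the strip remains on the sorbent. I am confident the risk of that misleading students is low, because we will have found the missing iodine in the solid itself.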